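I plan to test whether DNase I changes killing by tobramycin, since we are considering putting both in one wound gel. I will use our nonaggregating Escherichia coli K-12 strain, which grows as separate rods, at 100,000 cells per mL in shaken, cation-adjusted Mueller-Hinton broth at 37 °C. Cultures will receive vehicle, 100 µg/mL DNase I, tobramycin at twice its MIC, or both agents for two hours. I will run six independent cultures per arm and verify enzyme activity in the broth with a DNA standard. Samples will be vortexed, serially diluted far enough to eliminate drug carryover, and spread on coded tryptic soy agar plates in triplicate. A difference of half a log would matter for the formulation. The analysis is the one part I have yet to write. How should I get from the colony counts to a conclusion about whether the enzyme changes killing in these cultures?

Colony counts could mislead if DNase broke up clumps, since more colonies would then look like better survival. My strain grows as separate rods, though, and the cultures are dilute, shaken and vortexed, so one colony should represent one surviving cell in every arm. Dilution deals with carryover, and the DNA standard rules out inactive enzyme as the reason for a null result.

There is also very little DNA to digest. At roughly 5 to 10 fg per cell, the entire inoculum holds at most about 1 ng/mL, against tobramycin on the order of 1 µg/mL. Even complete lysis would tie up almost none of the drug. I therefore expect little effect here, although that would not settle what happens in a wound rich in DNA. The enzyme preparation could still affect growth by itself, which the DNase-only arm lets me subtract.

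Precision looks adequate. The triplicate plates are repeat readings, so I have six replicates per arm. If cultures vary by about 0.2 log, a comparison involving all four arms has a standard error near 0.16 and a 95% interval of about 0.35 log either way. That can resolve half a log if the true effect is near zero. Heavy killing would erode this, because a three-log drop leaves about one colony per 100 µL at a tenfold dilution. I will treat any culture with entirely blank plates as below detection, using a censored fit.

I am confident the ordinary analysis fits. I will calculate one log10 CFU/mL value per culture and fit tobramycin, DNase and their interaction, allowing unequal variances. The interaction is the combination minus tobramycin, less the difference between DNase and vehicle, and I will report it with its 95% interval. An interval wholly below zero means more killing, and one wholly above means less. If it lies within half a log either side of zero, any change is too small to matter in these cultures. If it lies wholly beyond either limit, the change matters, and if it straddles a limit, its importance remains unresolved.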